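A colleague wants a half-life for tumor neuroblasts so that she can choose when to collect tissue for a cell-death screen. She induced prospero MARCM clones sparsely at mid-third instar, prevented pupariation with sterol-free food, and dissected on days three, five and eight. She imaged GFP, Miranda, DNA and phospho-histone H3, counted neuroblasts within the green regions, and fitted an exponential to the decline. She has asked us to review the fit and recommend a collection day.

The fit cannot support a collection day until we know that cells are disappearing. Within about a week under these conditions, late-induced prospero neuroblasts become quiescent-like, and many stop showing GFP while remaining Miranda-positive. Her half-life could describe fading of the reporter, leaving the screen with no death to explain. She should redo the counts first.

1. Remove the GFP mask and search each entire nerve cord in the Miranda channel. This change matters most. Stacks cropped around green regions need to be acquired again.
2. Treat each contiguous three-dimensional cluster of supernumerary Miranda-positive cells as a clone. Count all its members, including those with nuclear Miranda. Record clusters per cord, even those with no green cells.
3. Set aside normal neuroblasts by their solitary, stereotyped positions in controls matched for age and diet. They also shrink and grow extensions with age, so appearance will not separate them. Give totals with and without doubtful cells.
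4. For each day, calculate f = GFP-positive cluster neuroblasts / all cluster neuroblasts. A GFP count misses the proportion 1 − f. Measure f afresh for every genotype in the screen.
5. Confirm that the two counts agree on day three and that uninduced larvae have no clusters. These checks matter because cluster membership has not been verified by separate lineage tracing, and clones without extra neuroblasts will escape it.
6. Score phospho-histone H3 and cytoplasmic extensions across all cluster cells. Reduced mitosis together with extensions supports quiescence.

If Miranda totals hold while f declines, she has no evidence of net cell loss and should drop the half-life. If the totals also decline, she should test directly for death and differentiation. Should death be confirmed, she can refit using the Miranda counts and collect during the interval when it occurs.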